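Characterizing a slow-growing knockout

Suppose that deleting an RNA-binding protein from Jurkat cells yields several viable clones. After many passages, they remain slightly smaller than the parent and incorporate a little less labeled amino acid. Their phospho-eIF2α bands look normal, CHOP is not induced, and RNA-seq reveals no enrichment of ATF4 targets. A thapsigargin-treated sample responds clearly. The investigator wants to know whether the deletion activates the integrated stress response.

These observations leave the question open. Feedback and adaptation may blunt both phosphorylation and transcription, so several markers can miss the same low-level response. Thapsigargin demonstrates only that they register a large one. The better measurement is ATF4 translation, which can be modestly elevated even when those markers appear unchanged.

First, place a red fluorescent protein behind ATF4's two upstream open reading frames. Include GFP under a separate copy of the same promoter, giving every cell its own control for promoter activity and global translation. Transduce the parent and independent clones at below 50%, and sort them identically.

Second, expose every line to vehicle or to 500 nM ISRIB, an inhibitor of the response, for 24 hours. Use 250 nM thapsigargin overnight to establish that the reporter is inducible. Both doses need titrating for the cell type.

Third, analyze about 5,000 or more single cells per sample by flow cytometry on four separate days. Compute red/GFP for each cell, followed by:

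R = sample median ratio / same-day vehicle-treated parental median ratio

The replicates are the days, and their scatter determines whether more are needed.

Fourth, re-express the deleted protein with a blue fluorescent tag. Compare R in blue-positive cells with R in cells expressing the tag alone.

The decision rests on three findings together: R reproducibly exceeds 1 across clones, ISRIB returns it toward parental levels, and re-expression does likewise. The drug ties the signal to the pathway, while the rescue ties it to the gene.

Always plot the colors individually, since a drop in GFP also raises R. ISRIB can lower the parental signal too, so test the genotype-by-treatment interaction. Experience with the method is limited, expected effects are small, and no fold-change cutoff is established. Where feasible, verify that endogenous ATF4 gains ribosome footprints without a matching rise in mRNA. Whether activation causes the small cell size requires its own experiment.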